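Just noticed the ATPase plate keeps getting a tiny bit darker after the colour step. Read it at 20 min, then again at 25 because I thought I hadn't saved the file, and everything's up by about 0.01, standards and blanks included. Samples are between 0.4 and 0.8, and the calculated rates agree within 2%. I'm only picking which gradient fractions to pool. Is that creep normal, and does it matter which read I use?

Yes, that creep is normal, and either read is fine for choosing fractions. I'd use the 20 minute one if that's your usual timing, with the standards and blanks from that same read.

Assuming this is a molybdate or malachite green phosphate assay, the acidic reagent slowly hydrolyses leftover ATP, and the colour itself can keep developing a little. Since your standards and blanks rose along with the samples, the shift largely disappears when you subtract the blank. An extra 0.01 on readings of 0.4 to 0.8, with rates agreeing within 2%, is no more than ordinary pipetting variation and won't move your activity peak. If a fraction on the shoulder is so borderline that 2% would decide it, include it if you want yield and leave it out if you want purity.

There's no need to repeat the plate or change the assay. Keep the development time consistent when you compare plates, and go ahead and pool.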